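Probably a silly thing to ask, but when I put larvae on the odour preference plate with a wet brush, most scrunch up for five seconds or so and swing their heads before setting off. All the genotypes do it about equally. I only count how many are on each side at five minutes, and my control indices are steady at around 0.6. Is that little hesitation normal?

Yes, that's completely normal. Scrunching is a startle response to being touched and moved, and the head swings are how larvae sample their surroundings before choosing a direction.

Five seconds out of five minutes won't matter for an endpoint count, especially as all your genotypes do it equally. A steady control index of 0.6 says the assay is working well.

Carry on as you are, starting the timer at the same point each run. If the odd larva lingers in a droplet, just blot the brush a little before the next transfer.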